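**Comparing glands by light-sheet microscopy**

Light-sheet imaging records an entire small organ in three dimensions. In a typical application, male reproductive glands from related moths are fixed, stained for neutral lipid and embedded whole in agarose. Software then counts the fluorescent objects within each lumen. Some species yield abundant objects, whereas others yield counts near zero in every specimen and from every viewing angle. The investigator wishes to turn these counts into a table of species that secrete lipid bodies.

Reading each zero as an absence risks misclassifying species whose glands are full of lipid that the dye never reached. Optical sectioning leaves the wall physically sealed, and that wall may admit dye in one species and exclude it in another. Extra specimens and angles cannot reveal the difference, nor can bright relatives or labeled wall cells. The frequency and basis of such exclusion are poorly known, so each negative needs its own check.

Begin with mature virgin males. Reasonable initial conditions are fixation for 20 minutes in 4% paraformaldehyde and staining for one hour in LipidTox diluted 1:50 in PBS. Accept clear positives, and hold all weak or empty volumes as unknown.

Next, inspect the unresolved species on a microscope with bright-field and differential interference contrast (DIC) optics, including live glands where possible. A lumen packed with globules that do not stain raises suspicion, but DIC cannot establish their composition.

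The essential step is to pierce further glands before staining and embedding, so that dye meets the secretion directly. Confirm by transmitted light that the contents are still there, and count near the opening. Carry a pierced positive species through the same handling to show that the bodies survive. Avoid detergents and solvent-based clearing, which can dissolve lipid away. Physical sections and extruded secretion already bypass the wall.

Then test pierced glands with a dye of different chemistry. LysoTracker Deep Red, at 1:100 for one hour, labels such bodies in flies, though it is not lipid-specific. Verify it on a positive moth.

Assign presence wherever luminal bodies stain for neutral lipid, pierced or not. Assign absence only where both dyes fail on exposed contents and DIC finds no corresponding bodies. Discordant or unopened negatives remain unknown. Tabulate all four observations for each initial zero, noting other luminal material separately. Absence here means no detectable neutral lipid structures, and leaves polar or finely dispersed lipid possible.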